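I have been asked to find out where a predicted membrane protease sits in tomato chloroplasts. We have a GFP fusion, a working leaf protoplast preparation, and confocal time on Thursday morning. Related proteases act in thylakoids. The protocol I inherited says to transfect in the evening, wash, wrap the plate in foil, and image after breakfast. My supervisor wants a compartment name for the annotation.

I should think about that foil. Without light, a thylakoid protein can enter the chloroplast and then wait in the stroma, and I would annotate the place where it stalled. The evidence comes from one overexpressed Arabidopsis protein, SCY1, so tomato needs its own check.

I'll raise the donors on a reversed cycle of 12 hours light and 12 hours dark, making my night their day. Washed cells will go into two plates of W5 for 12 hours at 22 °C. Only one gets foil, and the other gets the plants' growth light.

Both need a co-transfected inner envelope marker, since poor chlorophyll overlap could mean stroma or envelope. I'll also run a soluble stromal marker each way. In about 16 cells per condition, I'll correlate GFP with chlorophyll and with the envelope marker, expecting chlorophyll values near zero for stroma and around 0.7 for thylakoids.

If only the protease shifts onto chlorophyll under the lamps, I'll annotate from the lit cells. If the plates match, either will do.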